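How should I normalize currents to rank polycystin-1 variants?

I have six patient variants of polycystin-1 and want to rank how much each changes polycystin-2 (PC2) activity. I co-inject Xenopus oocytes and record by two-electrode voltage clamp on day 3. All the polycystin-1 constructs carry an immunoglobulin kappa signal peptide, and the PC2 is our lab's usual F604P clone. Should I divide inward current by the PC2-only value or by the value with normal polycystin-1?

Best answer: Wild-type PC2 gives measurable oocyte current on its own, but it needs about 90 ng of mRNA and seven days. The same dose shows nothing detectable on days 3–5, which makes a mutant seem necessary.

That matters more than your denominator, because F604P can reverse the effect you are ranking. Polycystin-1 with your signal peptide roughly doubles wild-type current, yet lowers inward current through F604P. A variant that has lost its effect could therefore look more active than normal polycystin-1.

Repeat the injections with 90 ng of wild-type PC2, alone, with normal polycystin-1 and with each variant. On day 7, record in buffered 100 mM NaCl without added calcium. Old oocytes can leak, so include same-age water-injected cells and check that the dominant-negative mutant D643K, co-injected 1:1, suppresses the current. Subtract the water background, divide by the PC2-only current from that batch, and compare each variant with normal polycystin-1.

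This timing comes from one laboratory, so confirm it with PC2 alone before injecting the whole panel.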